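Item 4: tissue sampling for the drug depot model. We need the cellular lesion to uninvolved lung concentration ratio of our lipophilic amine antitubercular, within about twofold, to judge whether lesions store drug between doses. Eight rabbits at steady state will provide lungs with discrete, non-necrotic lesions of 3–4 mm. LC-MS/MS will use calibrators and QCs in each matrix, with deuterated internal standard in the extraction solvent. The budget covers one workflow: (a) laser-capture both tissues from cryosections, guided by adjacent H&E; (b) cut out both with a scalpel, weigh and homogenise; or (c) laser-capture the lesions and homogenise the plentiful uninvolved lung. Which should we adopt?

Your ratio will tolerate any error that affects both tissues equally, so what matters is where each workflow treats lesion and lung differently. In (c), the numerator comes from a thin section quantified by area and thickness, and the denominator from a weighed homogenate. Any error in section thickness, assumed density or relative extraction goes straight into the ratio. Your calibrators and deuterated standard would not necessarily reveal it, because they correct for ion suppression and later handling losses, but cannot tell how much tissue was collected or how completely its drug was released.

Option (a) looks as though it cures this, but the tissues themselves differ. A cellular lesion is nearly solid, whereas uninvolved lung contains a great deal of airspace. Equal captured areas therefore hold unequal masses, by an amount that depends on inflation at freezing. Lung would read low, and the lesion could appear to store drug simply because it is denser. That bias could use up your whole twofold allowance. You could estimate the tissue fraction from the adjacent H&E, but that adds a correction to a laborious method whose main advantage is spatial resolution, and you have no caseum or rim to resolve.

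With (b), air weighs essentially nothing, and both tissues share the same extraction and the same basis of measurement. The risk is that some lung comes along with the lesion. A discrete 3–4 mm nodule weighs roughly 15–35 mg, which is enough to trim and weigh reliably. Even if a quarter of the piece were lung, a true ratio of ten would read as nearly eight, and a ratio of one would stay at one. Lung also holds more blood, but a lipophilic amine is usually concentrated in tissue, so that should cause only modest dilution. Homogenising destroys the distinction between lysosomal and other drug, but the total stored is what your depot ratio needs.

Adopt (b), cutting out, weighing and homogenising both tissues, and trim the lesions closely as you go.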